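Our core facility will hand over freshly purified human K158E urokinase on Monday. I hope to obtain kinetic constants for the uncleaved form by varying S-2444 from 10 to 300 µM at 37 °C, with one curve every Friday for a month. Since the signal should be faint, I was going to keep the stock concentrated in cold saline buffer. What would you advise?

A faint signal makes storage your biggest concern. This plasmin-resistant variant appears vulnerable to urokinase's own cleavage after residue 158, even at 4 °C, so your constants could end up describing a trace of two-chain enzyme.

Ask the facility to supply it in 10 mM benzamidine. Every Friday, gel-filter only what you need into inhibitor-free buffer, since carryover would distort the curve, and assay as soon as it elutes. The evidence is preliminary, including for protection over a month, so measure on Monday too. Replace the stock if later rates significantly exceed Monday's.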